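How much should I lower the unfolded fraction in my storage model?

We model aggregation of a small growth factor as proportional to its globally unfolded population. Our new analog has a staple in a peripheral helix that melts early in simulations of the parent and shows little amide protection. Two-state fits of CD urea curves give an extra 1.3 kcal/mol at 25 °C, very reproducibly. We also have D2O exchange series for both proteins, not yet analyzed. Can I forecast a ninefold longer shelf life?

Most people would divide the unfolded fraction by exp(ΔΔG/RT), as you have, but that fraction may barely have changed. Stapling a floppy helix can shift the CD curve without appreciably stabilizing the core, making ninefold a probable upper limit in your model. Analyze the exchange series first. Under matched EX2 conditions, multiply the unfolded fraction by k_variant/k_parent for the most protected core amides, expecting something near one, though precedent is thin. Look separately for stronger protection around the staple. That could itself delay aggregation, so measure shelf life directly.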